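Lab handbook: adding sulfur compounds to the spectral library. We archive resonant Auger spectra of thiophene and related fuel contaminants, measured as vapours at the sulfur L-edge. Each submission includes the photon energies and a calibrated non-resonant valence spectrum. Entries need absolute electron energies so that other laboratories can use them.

1. Overlay each isolated one-hole band on its non-resonant counterpart at matched resolution, at every photon energy. Core-excited nuclear motion can obscure even the sharpest origin, inviting misassignment.
2. Choose the measurable band whose shape changes least, even if broader, because its peak remains identifiable.
3. Take that peak's non-resonant binding energy as BE_ref, since maxima need not be adiabatic.
4. Measure its resonant position, KE_ref, and add (hν − BE_ref) − KE_ref to that spectrum's kinetic energies.
5. Repeat for each compound and edge, because evidence is too thin to predict the best band.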